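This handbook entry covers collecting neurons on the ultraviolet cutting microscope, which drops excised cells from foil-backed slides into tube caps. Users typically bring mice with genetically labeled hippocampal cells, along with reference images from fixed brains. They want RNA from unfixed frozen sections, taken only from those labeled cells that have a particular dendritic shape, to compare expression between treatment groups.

1. **Decide whether shape is essential before ordering animals.** If cell bodies are enough, test your existing tdTomato or EGFP first. Embed fresh, barely warm sections onto precooled slides, and keep them frozen until rapid passage through 70%, 95% and 100% ethanol and xylene. Look for distinct somata, because success varies by lab. This route is untested for dendrites.
2. **For shape, use a direct multipass transmembrane fusion.** This choice matters most. Both eNpHR3.0-YFP and ChR2-YFP outline processes after drying and solvents. Cytosolic reporters apparently drain from thawed cells during air-drying, before any laser is involved, and farnesylated GFP also fails. Nuclear labels conceal shape.
3. **Inspect the construct.** A 2A or IRES between the partners frees the fluorophore. The anchor also transports ions, so consider effects on your target transcripts.
4. **Aim to label about 10% of cells.** Crowded dendrites cannot be traced to their owners.
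5. **Do a complete unfixed practice run.** Fixed sections look good even with unsuitable reporters. Tissue evidence is qualitative and limited to mouse dentate gyrus on glass, so verify that dendrites show against our foil in your region.
6. **Prepare slides just before use.** Dry 10–12 µm sections in air for five minutes. Immerse them in 75%, 95% and 100% ethanol for 30 seconds per bath, then xylene for one minute. Removing water slows RNA degradation.
7. **Select at about 40× and cut immediately.** The fluorescence bleaches while you deliberate.
8. **Lyse batches within roughly an hour.** Load lysates from 100–300 somata onto a single column and amplify with a low-input kit before qPCR, because each contributes only about 2–3 pg.
9. **Check purity and quality.** Compare reporter mRNA with that of unlabeled neighbors, aiming for around tenfold enrichment, and assay cell-type markers, since overlapping cells contribute some RNA. Measure integrity on thousands of cells, as hundreds supply too little.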